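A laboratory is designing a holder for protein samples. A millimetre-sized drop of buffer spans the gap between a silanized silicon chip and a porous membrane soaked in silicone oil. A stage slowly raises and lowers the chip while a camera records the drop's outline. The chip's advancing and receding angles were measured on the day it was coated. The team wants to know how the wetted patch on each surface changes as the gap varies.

**1. Can the chip be described by its original angles, or as slippery once oil arrives?**

Neither is safe. Oil can cloak the drop and reach the chip. The membrane's pores retain a continuous film, but a plain hydrophobic surface may be only partly wetted, so the oil forms a ridge that pins the edge.

**2. What would each end then do?**

The membrane end would do nearly all the sliding, at an almost constant angle. The patch on the chip would barely change size. Its angle would fall during stretching and rise during compression, covering perhaps twice the dry range in a sloping loop without plateaus.

**3. How should the team find out whether this happens?**

They should plot angle and contact radius against gap for each end separately. They should also cycle a sessile drop's volume on the chip before and after oil reaches it, since a wider angle range indicates pinning. Dyed oil can confirm transfer when the ridge is invisible. These checks matter because the evidence comes from one coating with glycerol–water, and buffer may differ.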